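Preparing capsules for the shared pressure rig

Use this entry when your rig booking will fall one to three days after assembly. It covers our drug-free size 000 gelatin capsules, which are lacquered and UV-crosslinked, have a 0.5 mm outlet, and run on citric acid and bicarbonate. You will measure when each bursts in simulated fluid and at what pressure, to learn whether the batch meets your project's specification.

1. Do not dry the acid routinely. Without enteric covering, that delays bursting and more than halves the pressure.
2. Always assemble and foil-pouch at 15–19% relative humidity, then store at room temperature. This preserves pressure for three days, though undried-acid capsules will burst later.
3. Add no desiccant, because gelatin becomes brittle. If your specification covers pressure only, use undried monohydrate and stop here.
4. To hold timing as well, vacuum-dry the acid beforehand at 55 °C for three nights and desiccate it for seven days. Weigh 191 mg per 228 mg of bicarbonate.
5. Substitute Tecoflex for the lacquer adjoining the powder, using six coats at 2.2% w/w, then three at 7.5%. It adds pressure only alongside the next two steps.
6. Before pouching, coat the body and outlet three times with 7% w/w Eudragit L100-55, about 13 mg total. Uncovered capsules burst in gastric fluid.
7. Start covered capsules in simulated gastric fluid, since covering and waiting together multiply pressure by two to three. Shells can rupture after about an hour, so transfer them to intestinal fluid at 30 minutes.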